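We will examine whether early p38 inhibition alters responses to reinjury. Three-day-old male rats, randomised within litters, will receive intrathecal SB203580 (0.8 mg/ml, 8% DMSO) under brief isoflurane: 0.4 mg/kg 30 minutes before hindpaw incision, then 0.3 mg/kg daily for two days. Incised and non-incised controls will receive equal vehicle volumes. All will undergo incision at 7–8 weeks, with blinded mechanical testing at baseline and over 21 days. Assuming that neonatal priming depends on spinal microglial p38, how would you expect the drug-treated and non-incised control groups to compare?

I first wonder whether three intrathecal injections could damage the developing cord and so change adult responses. The first dose works out at 0.5 µl/g, or roughly 4 to 5 µl per pup, which is a reasonable neonatal volume, and the 8% DMSO will be diluted quickly in cerebrospinal fluid. Both control groups share the needle, solvent and anaesthetic. The drug itself would have to cause substantial lasting damage to mimic prevention, which seems unlikely with this short course and would probably show in gait or adult baseline thresholds.

I also ask whether inhibition lasts long enough. Dosing begins before incision and covers the next two days, when injury-driven input and microglial signalling should be strongest. Some priming might escape, but probably little, and males are the sex in which I would most expect this pathway to matter.

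Given the assumption, I expect the drug-treated rats to resemble the neonatally non-incised controls, with similar baselines and a similar depth and duration of hypersensitivity after adult incision. Both will still become hypersensitive, because the drug is long gone by then. The incised vehicle group should show the larger, longer response, which is what would establish that priming was prevented.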